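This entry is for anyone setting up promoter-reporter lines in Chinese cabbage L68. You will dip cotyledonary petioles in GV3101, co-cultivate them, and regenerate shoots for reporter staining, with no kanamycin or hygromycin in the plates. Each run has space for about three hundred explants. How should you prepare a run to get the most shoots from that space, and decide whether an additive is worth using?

Most people would first supplement the co-cultivation or shoot medium. Tenoxicam at 50 µM gives no gain in either, although it works when given earlier.

1. Germinate seed for 4–5 days on 50 µM tenoxicam. This step gives about 40% more shoots after inoculation, recovering part of the usual loss.
2. Sow a matching batch on solvent alone, so that you can separate the compound's effect from the solvent's.
3. Leave tenoxicam out of all later media, because its benefit comes from treating the seedlings.
4. Co-cultivate and induce shoots on 0.5 mg/L NAA with 4 mg/L 6-BA. Inoculated explants give about a quarter more shoots than on 0.2 mg/L, but 0.6 mg/L loses that gain. Do not assume it adds to tenoxicam's.
5. After 25–30 days of induction, record total and transgenic shoots for each explant. Only about 2% will be transgenic, and shoots sharing an explant may not be independent.
6. Make tenoxicam routine if it gives more independent transgenic shoots than solvent, since those are what the run is for.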